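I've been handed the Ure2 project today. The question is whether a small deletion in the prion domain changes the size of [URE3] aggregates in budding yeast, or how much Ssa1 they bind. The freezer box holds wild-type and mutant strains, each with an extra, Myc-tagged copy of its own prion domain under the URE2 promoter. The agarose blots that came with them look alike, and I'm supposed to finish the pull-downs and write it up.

Before using these strains, I need to know what the deletion does without that extra domain. With Sup35, a tagged prion-domain fragment can erase a size difference even when it is single-copy, natively driven and mutation-matched. The evidence covers one deletion, variant and background, so for Ure2 I have to check. Repeating the existing blots would just repeat any masking.

First, and most important, I'll compare fragment-free wild type and mutant by semi-denaturing agarose electrophoresis, using a Ure2 antibody and matched protein levels. My claim will rest on that pair, even if it shows nothing.

Second, the pull-downs need a handle, so I'll put a small epitope on full-length Ure2 of each genotype.

Third, I'll run tagged and untagged pairs on one gel and keep the tag only if it preserves the direction and approximate size of any difference. Until I have new strains, all I can write is "no detectable difference in the presence of the fragment."

Fourth, binding should be expressed per unit of aggregated protein. The soluble fraction, s, is the signal entering an SDS-polyacrylamide gel after heating in SDS at 53°C, divided by that after 100°C. Those are Sup35 conditions, so I'll confirm that Ure2 aggregates survive the first and dissolve in the second. With the validated tag, binding is co-captured Ssa1 / [captured Ure2 × (1 − s)].

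Fifth, a small or absent shift needs independent support in untagged cells. The Sup35 recipe is 3 mM guanidine hydrochloride for about 12 hours to deplete seeds, followed by washout and seed counts during recovery. I'll check the timing so that I stop before [URE3] is cured. Provided conversion is unchanged, slower recovery with larger aggregates and more soluble protein would indicate impaired fragmentation. Steady-state counts could miss that, while a weakened Hsp104 allele might make it clearer.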